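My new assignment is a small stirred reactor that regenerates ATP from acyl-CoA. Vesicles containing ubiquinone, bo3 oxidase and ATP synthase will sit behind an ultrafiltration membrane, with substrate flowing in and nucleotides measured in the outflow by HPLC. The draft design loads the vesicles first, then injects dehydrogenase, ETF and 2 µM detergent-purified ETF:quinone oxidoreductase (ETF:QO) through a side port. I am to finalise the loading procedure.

The reactor still depends on a proton gradient, so I must take ETF:QO out of that injection. Added to sealed vesicles, it passes electrons but can undermine ATP production from roughly 0.5 µM, probably by making them leaky. That the NADH dehydrogenase NDH-2 works when injected at 1 µM offers me no reassurance.

I will combine ETF:QO with the synthase and oxidase in cholate-treated liposomes, remove the cholate, and load those vesicles. Since tolerance may vary between preparations, I will first compare their ATP production against ETF:QO-free vesicles, using NDH-2 and NADH.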